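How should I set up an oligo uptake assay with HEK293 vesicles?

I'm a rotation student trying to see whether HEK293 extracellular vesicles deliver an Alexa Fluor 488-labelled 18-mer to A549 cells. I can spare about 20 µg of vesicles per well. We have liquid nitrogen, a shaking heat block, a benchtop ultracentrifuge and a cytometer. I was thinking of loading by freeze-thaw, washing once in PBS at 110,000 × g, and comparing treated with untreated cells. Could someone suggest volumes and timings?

Your PBS wash matters more than any timing, and I would leave it out. Re-pelleting 20 µg can leave you with next to no labelled vesicles, so you could reject a carrier that works. Keep the unbound 18-mer in the sample and find out how much signal it gives by itself.

**Load.** Mix your vesicles with 1 nmol of oligo in 20 µL of DMEM. The small volume keeps the oligo at 50 µM, which helps loading. Do three rounds of freezing in liquid nitrogen, 10 minutes at −80 °C, thawing at 25 °C, and 10 minutes of shaking at 700 rpm.

**Treat.** Pipette everything straight onto roughly 100,000 A549 cells, making the well up to 250 µL with medium whose serum is vesicle-depleted.

**Control.** Untreated cells aren't enough. Add wells receiving the same DMEM and the entire 1 nmol, with no vesicles, so that both treatments end up at 4 µM. Don't reduce this to the amount you think was loaded, since the bulk probably stays outside the vesicles. Lipofect another well as a positive control.

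**Read.** Wait four hours, as longer usually adds little, then rinse the cells and run them. Subtract oligo-only fluorescence from vesicle-plus-oligo fluorescence, and give percent positive as well. The gain may be modest, so try a range of vesicle doses if it is marginal. Even a clear gain doesn't show that the oligo was inside vesicles or reached the cytosol.

**Check.** Catch a duplicate prep on 4 µm aldehyde/sulfate latex beads, wash with gentle spins, and make sure oligo alone doesn't light them up. The warning about pelleting rests on limited data, but you can test it by comparing beads from spun and unspun aliquots. Marker staining helps show whether vesicles or just cargo went missing.

You will need purification if free oligo enters your cells easily or you need the loaded dose. In that case, make a bigger prep and confirm that you get it back.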